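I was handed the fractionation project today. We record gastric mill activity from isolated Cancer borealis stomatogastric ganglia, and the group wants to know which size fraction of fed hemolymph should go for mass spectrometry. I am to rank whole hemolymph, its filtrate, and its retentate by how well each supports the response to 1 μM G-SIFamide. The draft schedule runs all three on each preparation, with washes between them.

My worry is that this schedule would favor whatever went first. Peptide in hemolymph suppresses subsequent gastric mill activation for hours, and I couldn't spot that from pyloric acceleration, which survives. Rotating the order would just flatten the ranking.

I'll randomize each ganglion to one sample, apply it with peptide once, and rank across ganglia. I'll recognize the rhythm by inferior cardiac bursts of a second or longer, without demanding lateral gastric/dorsal gastric alternation. I don't know whether fractions desensitize too, so I'll check with repeat applications kept out of the ranking.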